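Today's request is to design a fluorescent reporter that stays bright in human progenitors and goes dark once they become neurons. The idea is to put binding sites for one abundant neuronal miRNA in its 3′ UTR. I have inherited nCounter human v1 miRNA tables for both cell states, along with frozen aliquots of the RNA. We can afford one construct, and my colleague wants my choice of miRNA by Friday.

My choice depends on the abundance ranking, and the best candidate may be missing from it. This kit can read miR-124 as background in induced neurons where qPCR puts it far ahead. Confirming the table's winner would leave that error untouched.

Before ordering DNA, I'll assay both states by qPCR for miR-124 and other expected neuronal miRNAs with negligible counts. I'll include at least two anchors that read strongly on both platforms, and check that their fold changes agree.

If a candidate was missed, each anchor gives me an estimate for each sample: its positive-control-normalized count times 2^(anchor Cq − candidate Cq). I'll enter the mean, flagged as qPCR-derived, and redo the totals and every share. Only then will I choose a miRNA that is high in neurons and low in progenitors. The progenitor estimate matters too, because a false zero there could hide enough miRNA to dim the reporter early.

These estimates are rough, so I want the same winner from each anchor alone. The evidence for the kit's gap is slim, and my own qPCR will decide whether anything gets replaced.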